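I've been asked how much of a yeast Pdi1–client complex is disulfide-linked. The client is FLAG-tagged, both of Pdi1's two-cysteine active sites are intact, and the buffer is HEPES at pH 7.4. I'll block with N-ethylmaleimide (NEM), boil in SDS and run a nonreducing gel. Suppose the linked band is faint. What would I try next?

My protocol keeps a bond beside a group that can destroy it, and trusts one treatment to hold things still. Anything left reactive goes on converting the starting form into a later one. Respiratory syncytial virus does this in the fridge: its fusion protein snaps into a second shape, so the original vanishes while total protein looks fine.

Here the later form would be separate chains. In PDI–Ero1 complexes the second, resolving cysteine apparently lies buried, escapes NEM and cuts the link during unfolding. For this client that's only a suspicion, but I could mistake a covalent complex for a noncovalent one.

More NEM for longer doesn't help with Ero1, so I won't start there. I'll measure the molar ratio on a reducing gel after affinity purification and size exclusion. Then I'll change each resolving cysteine to alanine separately and process the mutants beside wild type. A much stronger band at the same position would implicate that cysteine. I'll report ratio and mutant value together, with the wild-type figure as a lower bound.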